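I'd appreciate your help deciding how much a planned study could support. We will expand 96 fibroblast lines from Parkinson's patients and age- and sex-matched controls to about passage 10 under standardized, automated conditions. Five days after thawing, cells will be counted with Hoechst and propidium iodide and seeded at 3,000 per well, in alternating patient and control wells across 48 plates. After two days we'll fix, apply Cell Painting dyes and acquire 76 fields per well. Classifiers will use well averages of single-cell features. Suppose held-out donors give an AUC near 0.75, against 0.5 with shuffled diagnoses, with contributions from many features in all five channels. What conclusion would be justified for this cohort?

You could conclude that, in this cohort, cultured fibroblasts carry a morphological signature associated with Parkinson's disease that generalizes moderately well to unseen donors. A randomly chosen patient would outscore a randomly chosen control about three times in four.

Holding out donors prevents the classifier from succeeding by recognizing individual lines, and the shuffled result shows that the pipeline does not generate separation from arbitrary labels. With about 48 donors per group, a rough 95% interval would be 0.65 to 0.85, comfortably above chance. Matching, similar passage and alternating wells make age, sex, culture history and plate position unlikely explanations.

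Cell density is worth a thought, because crowding can alter features in every channel. To explain the result, however, it would have to differ consistently by diagnosis. All lines get the same recovery after thawing and are seeded at the same number using a count that identifies dead cells, so counting and dispensing errors should fall on both groups alike. Two days allows only about one or two doublings, and a 10% difference in growth rate would produce roughly a 7–15% difference in cell number. That is modest beside ordinary variation between lines, making density an unlikely source of this separation.

The contributions from many features and all five channels are consistent with a diffuse phenotype spread across cell compartments. Report it as a group-level difference with substantial overlap between individual patients and controls.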